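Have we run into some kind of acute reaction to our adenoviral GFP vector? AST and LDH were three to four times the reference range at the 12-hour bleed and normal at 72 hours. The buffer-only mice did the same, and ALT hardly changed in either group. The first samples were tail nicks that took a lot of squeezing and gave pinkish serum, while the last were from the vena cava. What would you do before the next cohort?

This looks like a sampling artifact. The buffer mice did the same thing, which argues against the vector, and pink serum means hemolysis. Red cells release LDH and AST, and squeezing the tail adds more of both from damaged tissue. Real hepatocyte injury should have raised ALT too. The apparent recovery probably just reflects the cleaner vena cava samples.

Muscle injury from restraint or a difficult injection could also have contributed. If you have serum left, ask for a hemolysis index and creatine kinase. A large CK rise points to muscle, although heavy hemolysis can interfere with that assay. The most direct check is to take three or four uninjected mice and collect a squeezed tail sample followed immediately by a terminal vena cava sample. High values in the tail samples alone would settle it.

For the next cohort, use one collection method throughout, including a baseline about a week before dosing. I'd use the saphenous vein, warming the mice for a few minutes so that blood flows freely. Collect into lithium heparin tubes if your lab accepts plasma, invert gently, and spin within 30 minutes at about 2,000 g for 10 minutes. Keep the total within your approved limit, typically about 150 µL over two weeks for a 20 g mouse. If you need more, use separate terminal groups, drawing slowly and removing the needle before emptying the syringe.

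Agree on a hemolysis cutoff beforehand, and treat the existing 12-hour AST and LDH as uninterpretable. Keep the 72-hour sample and consider adding day seven, since real adenoviral hepatitis can develop later. If clean early samples still run high in both groups, look next at the restraint, injection volume and buffer.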